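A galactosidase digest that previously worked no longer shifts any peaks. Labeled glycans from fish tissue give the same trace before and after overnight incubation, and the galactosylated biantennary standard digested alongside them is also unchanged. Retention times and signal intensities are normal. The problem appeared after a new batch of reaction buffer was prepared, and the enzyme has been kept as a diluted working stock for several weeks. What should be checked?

The likeliest causes are a wrong pH in the new buffer and loss of activity in the diluted enzyme. The unchanged standard shows that the digest itself has failed, and normal retention and signal clear the labeling and HPLC. I would check in this order.

1. Measure the buffer pH at working strength, ideally in a mock reaction too. Bovine testis galactosidase works best around pH 4 to 4.5, and the Streptococcus pneumoniae enzyme around 5.5 to 6. Check the salt, concentration and any additives against the supplier's sheet, and remake the buffer if anything is doubtful.

2. Replace the working stock. Dilute enzymes lose activity through adsorption and denaturation, especially without carrier protein or after repeated freezing and thawing. Take fresh enzyme from the concentrated vial.

3. If fresh enzyme and buffer both fail, confirm that the incubator is at 37 °C and the tubes are not drying out, then suspect the parent vial.

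To separate these in one night, digest the standard four ways, crossing the working stock and fresh enzyme with the new buffer and supplier's or known good buffer. Include a tube without enzyme. Failure only in the new buffer blames the buffer, failure only with the working stock blames the dilution, and success only with both replaced means both were bad. If all four fail, order a new lot.

For an answer within an hour, run the same comparison with a nitrophenyl beta-galactoside substrate. Add sodium carbonate at the end, because the yellow color barely shows at acidic pH. Confirm on the standard, which should lose two galactoses and elute roughly 1.5 to 2 glucose units earlier on HILIC.

Your failed samples should still be usable, so desalt them and digest again once the standard shifts fully. In future, dilute only what you need that day, and test each new buffer batch before discarding the old one.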